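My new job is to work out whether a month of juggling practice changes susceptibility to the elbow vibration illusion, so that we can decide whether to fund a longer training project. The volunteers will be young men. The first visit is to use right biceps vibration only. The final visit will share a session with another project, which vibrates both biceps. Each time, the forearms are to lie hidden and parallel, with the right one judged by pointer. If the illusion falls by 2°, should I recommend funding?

I could get that fall without anyone learning to juggle. Adding left biceps vibration while the forearms are still, concealed and parallel cuts the right arm's illusion by about a fifth, around 2–3°. I can't count on the pointer to keep the arms independent. A simple comparison of visits would mix practice with the second vibrator.

Since the final session needs both vibrators, I need the left forearm turned outward, perpendicular to the right and no higher or lower than before. That removes most of its influence. I'll use the same posture at the first visit, where it will make little difference to the average, so that the layout stays constant.

At both visits I'll have the forearms 30° above horizontal and use 70–80 Hz at about 1 mm. The score will be the change from an unvibrated judgement to one made 30 seconds into vibration.

A little influence may survive the rotation, so a tiny decline won't persuade me. I'll revise both session plans now and base the funding advice on data from the new layout.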